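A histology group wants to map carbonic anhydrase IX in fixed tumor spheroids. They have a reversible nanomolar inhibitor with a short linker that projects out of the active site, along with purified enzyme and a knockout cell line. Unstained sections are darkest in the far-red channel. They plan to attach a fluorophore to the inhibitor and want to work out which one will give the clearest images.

The usual approach is to pick the channel with the least autofluorescence, which wrongly assumes that every conjugate keeps the parent's affinity. A dye is about as large as the inhibitor and can change its potency a hundredfold, even on an exposed linker.

Start from the source of the signal. For free enzyme E, bound enzyme EP and free probe concentration c, equilibrium gives Kd = [E]c/[EP]. The occupied fraction is therefore

[EP]/([E] + [EP]) = c/(c + Kd).

With N accessible sites, dye brightness b and a fraction r surviving the wash, the specific signal is

S = N × b × r × c/(c + Kd).

Here Kd belongs to the whole conjugate. Suppose c is 100 nM. A Kd of 4 nM gives 96% occupancy, while 400 nM gives 20%. Weak binders also tend to wash off faster, lowering r, and adding more probe raises nonspecific staining. A dark background cannot help once S approaches zero.

It follows that you should choose for binding first. Begin with the sulfonated rhodamine Alexa488 ahead of the cyanine Alexa647. This ranking has thin support, drawn from BACE1, and silicon rhodamines can weaken binding badly, so check it on your enzyme.

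Measure parent and conjugate in one activity assay, including probe-only wells for dye interference. Use IC50 only as a rough Kd. Confirm binding by looking for a slow component in fluorescence correlation spectroscopy after adding enzyme.

Fixation may change both N and Kd, so next test actual fixed sections. Start at 100 to 300 nM for 15 minutes at room temperature and titrate. Include unfixed material, and try labeling before fixation if only that stains.

Finally, show that the observed signal is S. It should disappear in knockout spheroids and after preincubation with about 2 µM unlabeled inhibitor.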